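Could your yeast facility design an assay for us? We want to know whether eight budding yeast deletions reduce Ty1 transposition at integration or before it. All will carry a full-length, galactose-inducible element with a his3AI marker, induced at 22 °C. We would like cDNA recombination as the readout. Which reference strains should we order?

The reference has to lack just one activity, and a construct that changes more will exaggerate what that activity does. Swapping a linker between the transcription factors Oct4 and Oct6, for instance, can bring along one neighbouring residue and make a partly needed linker seem essential, possibly through charge or spacing.

An integrase knockout would overreach too, because Ty1 needs the protein to produce cDNA. Beside so low a reference, deletions with early defects could look integration-specific.

Order several active-site substitutions, since your strains encode intact integrase. In fission yeast Tf1, inactive protein lifts recombination from about 45% to 67% of wild type, but Ty1 needs its own baseline. We will check protein, cDNA and loss of integration, then score your deletions against the mean of the validated alleles.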